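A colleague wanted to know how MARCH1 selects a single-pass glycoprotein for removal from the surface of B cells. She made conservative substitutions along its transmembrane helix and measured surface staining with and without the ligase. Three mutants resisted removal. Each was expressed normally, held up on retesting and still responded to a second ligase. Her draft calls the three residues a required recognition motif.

Every construct leaves most of the native helix in place. Her substitutions could be obstructing a segment that only needs to be permissive, and such mutants can pass all her controls. She should replace the whole hydrophobic segment with equally long polyvaline, keeping its anchors, flanks and tail lysines, and confirm comparable surface expression. If removal persists, the replaced side chains are dispensable. If it fails while the second ligase still works, a requirement is supported. Until then, her draft should say only that these substitutions are incompatible with downregulation.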